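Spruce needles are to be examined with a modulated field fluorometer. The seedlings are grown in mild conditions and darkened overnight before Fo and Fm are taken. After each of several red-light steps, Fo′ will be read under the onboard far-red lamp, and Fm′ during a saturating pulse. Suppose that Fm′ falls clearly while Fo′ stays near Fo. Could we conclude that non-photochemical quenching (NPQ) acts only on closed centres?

Sustained winter quenching often spoils a conifer's dark reference, but these seedlings have not been exposed to cold. The weakness lies in inferring that nothing changed from two readings made under different operating conditions. An upward shift in the apparatus can cancel a small downward shift in the specimen.

Quenching should lower Fo′ only modestly, and on some fluorometers the onboard far-red makes the measuring light brighter, pushing Fo′ back towards Fo. Needles with real open-centre NPQ could thus appear to lack it. Whether this instrument behaves so is unknown, and the conclusion must wait.

To find out, switch far-red on and off over an inert fluorescent standard at unchanged settings, and over a non-fluorescent blank to detect offsets. Divide all far-red readings by the standard's on/off ratio, and remove the photosystem I contribution, which also masks quenching.

Then take F′ from immediately before each pulse, with actinic light off and centres reopened, and plot Fm/F′ − 1 against Fm/Fm′ − 1 for each sample. The slope estimates open NPQ relative to closed. If only closed centres are quenched, the line should be flat, whereas a clearly positive slope would count against the claim.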